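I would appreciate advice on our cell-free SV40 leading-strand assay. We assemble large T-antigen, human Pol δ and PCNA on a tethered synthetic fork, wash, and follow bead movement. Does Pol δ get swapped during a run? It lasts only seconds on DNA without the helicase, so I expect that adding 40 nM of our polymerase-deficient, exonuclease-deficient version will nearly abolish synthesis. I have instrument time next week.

Book three sets of measurements: no added Pol δ, 40 nM active and 40 nM dead. T-antigen can retain Pol δ for minutes, and extra copies may stabilize the helicase, so your mutant could actually lengthen runs. Compare pause-free distances. Matching increases favor stabilization, whereas a deficit with dead relative to active enzyme favors exchange.

Then take bulk time points with saturating mutant. Products that elongate normally before halting near the unchallenged single-molecule total length suggest replacement after dissociation rather than displacement. Restrict your conclusion to the leading strand and the concentrations tested.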